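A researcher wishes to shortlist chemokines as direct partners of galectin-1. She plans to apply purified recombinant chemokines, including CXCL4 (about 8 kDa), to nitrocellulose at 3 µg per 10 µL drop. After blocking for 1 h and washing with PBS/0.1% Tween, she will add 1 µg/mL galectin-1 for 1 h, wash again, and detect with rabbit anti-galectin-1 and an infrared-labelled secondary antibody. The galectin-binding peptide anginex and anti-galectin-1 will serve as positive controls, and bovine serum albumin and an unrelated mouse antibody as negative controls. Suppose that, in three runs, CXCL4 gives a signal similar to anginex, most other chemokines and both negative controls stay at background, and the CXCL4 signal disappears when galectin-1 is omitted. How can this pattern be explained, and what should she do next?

Adsorption to nitrocellulose can partly unfold proteins, so CXCL4 might expose a surface that is hidden in solution. However, it is small and disulfide-stabilised, and most similarly folded chemokines on the same membrane stay negative, which argues against general stickiness. The remaining possibility is no obstacle to shortlisting.

The simplest explanation is that galectin-1 binds CXCL4 directly and selectively. The proteins are purified, the signal is reproducible, and its loss without galectin-1 excludes antibody binding to CXCL4. Matching anginex does not imply equal affinity.

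She should shortlist CXCL4, then measure binding in solution at physiological salt, for example by microscale thermophoresis, and map the interface by NMR.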